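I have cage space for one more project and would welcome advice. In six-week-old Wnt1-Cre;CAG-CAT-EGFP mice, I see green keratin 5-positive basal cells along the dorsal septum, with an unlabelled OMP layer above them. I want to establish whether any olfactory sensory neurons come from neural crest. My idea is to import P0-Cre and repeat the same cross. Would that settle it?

It would not, because both drivers can leave neurons blank on CAG-CAT-EGFP while nearby cells glow. P0-Cre does label some with ROSA26-lacZ, so import that reporter too and run each driver on both.

Spend your remaining cages on controls. Give each reporter a germline Cre and calculate the labelled share of OMP-positive cells at six weeks. Unless it approaches 100%, disregard blank neurons. That establishes expression only. Believing a negative also requires recombination at your driver's stage, so add a stage-matched Cre control if it acts late.

Immunostain for GFP and β-galactosidase, with cutoffs from Cre-negative tissue processed alongside. Go well beyond the dorsal septum, as clusters lie far apart, and record fractions by mouse, cell type and reporter.

Should the reporters conflict, genotype sorted blank neurons. Recombined DNA implicates expression or detection, while unrecombined DNA cannot prove Cre was absent. For positives, seek agreement between drivers and check for local Cre expression.

Other groups' findings are mixed, so treat the reporter difference as something to test in your colony.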